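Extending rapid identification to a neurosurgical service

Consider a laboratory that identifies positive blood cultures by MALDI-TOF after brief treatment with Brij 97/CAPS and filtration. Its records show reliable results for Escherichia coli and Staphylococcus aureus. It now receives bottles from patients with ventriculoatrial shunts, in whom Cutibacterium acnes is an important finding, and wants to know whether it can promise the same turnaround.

Buffer tolerance must be established for each species, since wall type is an unreliable predictor. This preparation can miss thick-walled C. acnes entirely and often misses Neisseria meningitidis. Both reportedly lyse and escape during filtration, beyond the reach of later extraction. Plan on identifying C. acnes from anaerobic subculture of untreated broth.

Support for this is limited and varies among laboratories, so verify it with seeded blood bottles and an E. coli control, first confirming that colonies identify. Add 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7, to 1 mL of broth. Pipette twenty times, stand for two minutes at room temperature, filter and wash three times. Spot in duplicate, apply 0.5 µL of formic acid, dry and overlay with 1 µL of matrix.

When failure recurs, filter equal blood-free portions treated with buffer or saline. Compare spectra and calculate the buffer-to-saline ratio of retained cells, counted microscopically. Failure confined to the buffer portion calls for different chemistry, never longer exposure. Retain all subcultures and report agreement by species.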